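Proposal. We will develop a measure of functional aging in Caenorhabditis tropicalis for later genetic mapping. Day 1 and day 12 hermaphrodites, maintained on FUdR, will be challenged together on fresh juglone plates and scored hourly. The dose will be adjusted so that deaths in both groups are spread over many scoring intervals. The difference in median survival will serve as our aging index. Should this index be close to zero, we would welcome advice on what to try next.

Review. The usual suspicion would be a dose so harsh that it flattens every difference, but your adjustment to spread out the deaths answers that. My concern is that the index subtracts one end of a time course from the other. Subtraction records only net change, so a trait that grows and then decays can score the same as one that never moves.

If your worms gain resistance during their first few days and lose it afterwards, a zero index would conceal the very decline you hope to map. You might discard a useful assay, or classify a strain as slow-aging because it starts out weak.

In C. elegans, day 1 cannot be assumed to represent peak resistance. Survival on acute juglone can be best near day 3, and worse on day 1 than on day 12. Uptake differences are a possible but untested contributor. Real defenses may also develop, since severe peroxide resistance can build until about day 10, and that rise persists with impaired feeding. Other groups report differing trends, and your species needs its own check.

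I would make the fallback an age series covering days 1, 3, 5, 8 and 12, timed from the final molt. Stagger the cohorts onto one plate batch, with at least three biological replicates of twenty worms per age. Compare rankings under chronic paraquat and heat to identify anything specific to juglone, then redefine the index as the fall from each strain's measured peak.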